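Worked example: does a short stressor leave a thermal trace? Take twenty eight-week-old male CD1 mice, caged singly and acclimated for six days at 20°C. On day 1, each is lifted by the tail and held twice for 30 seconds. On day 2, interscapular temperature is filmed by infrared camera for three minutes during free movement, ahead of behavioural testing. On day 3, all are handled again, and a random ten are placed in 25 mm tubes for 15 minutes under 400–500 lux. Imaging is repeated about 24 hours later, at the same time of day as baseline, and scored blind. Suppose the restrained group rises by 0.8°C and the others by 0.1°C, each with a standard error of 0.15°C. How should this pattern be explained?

The difference between the rises is 0.7°C, with a standard error of about 0.21°C (0.15 × √2). At 3.3 standard errors, chance is an unlikely explanation.

Could single housing at 20°C be responsible, given that cool conditions activate interscapular brown fat? Both randomized groups share that housing, along with the handling and testing, so it cannot by itself separate them. Matching the time of day controls for daily rhythm, and heat gained inside the tube would dissipate long before imaging.

The brief restraint under bright light therefore raised interscapular temperature measured a day later by about 0.7°C, consistent with stress increasing sympathetic drive to brown fat.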